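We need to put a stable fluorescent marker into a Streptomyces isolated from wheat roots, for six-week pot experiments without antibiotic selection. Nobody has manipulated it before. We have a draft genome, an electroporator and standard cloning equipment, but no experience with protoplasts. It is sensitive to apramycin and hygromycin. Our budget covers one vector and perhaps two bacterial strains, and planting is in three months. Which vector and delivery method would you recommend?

I'd use a pSET152 derivative carrying codon-optimised mCherry under a strong constitutive promoter such as kasOp*, conjugated from E. coli. It integrates at the phiC31 attB site and is usually stable without selection, while red generally suffers less root autofluorescence than green. Check your genome for attB first. If it's missing, choose a phiBT1 vector. Try two donors: ET12567/pUZ8002 avoids restriction of methylated DNA, but S17-1 can work much better in nonrestricting isolates.

Heat shock about 10⁸ spores at 50 °C for ten minutes, mix with washed donor, and plate on both SFM and casein starch agar with 10 mM MgCl₂, since SFM sometimes yields nothing. After 16 to 20 hours at 30 °C, overlay with 1 mg apramycin and 0.5 mg nalidixic acid per plate. Allow at least ten days. Magnesium can make exconjugants shiny and nonsporulating, so restreak those on selective agar without it. If nothing appears, skip the heat shock or use young mycelium.

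Confirm three clones by PCR, then check fluorescence after two unselected sporulation rounds and compare signal, growth and root colonisation with the parent.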